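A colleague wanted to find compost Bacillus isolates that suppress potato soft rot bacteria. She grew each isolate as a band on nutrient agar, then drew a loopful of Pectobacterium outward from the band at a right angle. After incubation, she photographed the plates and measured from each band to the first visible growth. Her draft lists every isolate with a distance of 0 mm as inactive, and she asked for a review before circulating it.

The zeros show only that Pectobacterium grew beside the Bacillus. An indicator can grow there and still be thinned or absent farther out, a pattern called a paradoxical zone. A measurement that stops at the first growth would miss that activity, so she should reopen the photographs and follow every streak to its end.

The loop complicates this, because it deposits fewer cells as it travels and can imitate distant inhibition. With no controls to settle the matter, I would repeat the plates as follows.

1. Adjust the indicator to 0.5 McFarland and swab it on evenly. Make the streaks as long as possible, about 2 cm apart, and mark both ends.
2. Streak Bacillus-free plates of the same medium and age identically. These replicate controls must grow evenly throughout, and their variation sets how much thinning counts.
3. Compare each entire test streak with its control. Label each stretch as normal, impaired or without growth, and record its boundaries from the Bacillus edge.
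4. Subtract start distance from end distance for each affected stretch. Total complete and partial inhibition separately.
5. Flag streaks that grow better near the band than farther out. Note whether the nearby growth is confluent or consists of separate colonies, which may be resistant variants.
6. Retest flagged isolates with fresh inoculum, also swabbing in the opposite direction. Real inhibition should return at a similar distance from the band, while depletion follows the stroke. A dilution series of culture extract can help confirm an inhibitory compound.

The pattern is known from limited evidence with Streptomyces against Klebsiella pneumoniae on ISP7 agar, and only her plates can show whether it occurs here. Her draft should say "inactive under these conditions" only where the whole streak matches the control.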